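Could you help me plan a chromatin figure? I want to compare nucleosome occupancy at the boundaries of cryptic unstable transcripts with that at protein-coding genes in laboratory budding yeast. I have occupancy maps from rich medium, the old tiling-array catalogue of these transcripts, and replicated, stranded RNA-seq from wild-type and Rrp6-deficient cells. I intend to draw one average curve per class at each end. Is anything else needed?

Yes, divide the catalogue first. About a fifth of its entries are not recovered by mutant RNA-seq, and they contribute most of its shallow 3′ dip, most likely because many were wrongly classed. A single curve would make cryptic transcripts look more gene-like than the confirmed ones are.

Scale coverage per ten million mapped reads, average replicates, and take (mutant + 1)/(wild type + 1) per nucleotide. Use a hidden Markov model to call stretches raised about twofold or more. Exclude calls due to snRNAs, snoRNAs, rRNAs or genotype differences, plus entries overlapping them. Merge same-strand calls within 450 bp, then discard those below 100 nucleotides or in the bottom third of nonzero mutant coverage. An entry is confirmed if a call overlaps it by at least 25% of either length.

Draw both groups in 500 bp windows around each end. Expect confirmed entries to retain 5′ depletion and lack a distinct 3′ dip. Compare that curve with your genes, and put the unconfirmed entries in their own panel.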